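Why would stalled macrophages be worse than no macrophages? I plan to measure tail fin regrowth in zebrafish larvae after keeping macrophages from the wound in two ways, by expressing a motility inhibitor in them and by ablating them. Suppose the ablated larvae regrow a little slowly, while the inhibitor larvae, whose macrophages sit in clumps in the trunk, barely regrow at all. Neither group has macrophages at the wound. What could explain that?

The clumps are the detail to notice. Immobilized cells can keep secreting and signaling, so those larvae have an excess of macrophages in the trunk as well as a shortage at the wound.

This pattern is known in fly embryos, where trapping hemocytes in the head with dominant-negative Rac can impair nerve cord condensation more than removing them does. Assembly of their collagen IV causes part of the extra defect. A steeper collagen gradient may be what does the harm, and crowding or altered signaling might contribute. Whether fish macrophages behave alike isn't established, so your clumps are only a suspect, and I wouldn't assume collagen is involved.

Image about ten age-matched larvae each from the control, inhibitor and ablated groups. Confirm that ablation clears the trunk as well as the fin. Score cell location, regrowth and tissue damage, especially around the clumps. If the inhibitor group is still worse, base your estimate of dependence on ablation, and describe it as the effect of losing all macrophage functions together.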